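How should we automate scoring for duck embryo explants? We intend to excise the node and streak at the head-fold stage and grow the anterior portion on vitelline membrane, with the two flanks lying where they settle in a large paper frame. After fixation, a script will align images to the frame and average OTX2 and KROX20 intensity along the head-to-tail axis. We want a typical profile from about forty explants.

Aligning to the frame presumes that the specimen stays in register with it. Living tissue that has been split and left unrestrained can turn within its support, and averaging turned and unturned specimens gives a profile that may belong to neither.

Chick explants prepared like this often invert. Their neural halves grow forwards independently, collide and spill back into the slot, so that OTX2 finishes behind KROX20. For duck that is only a suspicion, but it could give you two OTX2 peaks or a broad overlap, which you'd misread as poor regionalisation.

Settle the culture before writing the script. In chick, joining the cut edges and confining the explant tightly allows healing and preserves the order. Try both together: remove yolk and saline, push the flanks into contact, and make small burns at about 250°C close around the entire edge, adjusting the distance to avoid scorching. Film a few of these beside a few prepared your way. If the fix carries over, the closed ones should heal without protruding backwards, and you can then average explants prepared that way along their recorded axes.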